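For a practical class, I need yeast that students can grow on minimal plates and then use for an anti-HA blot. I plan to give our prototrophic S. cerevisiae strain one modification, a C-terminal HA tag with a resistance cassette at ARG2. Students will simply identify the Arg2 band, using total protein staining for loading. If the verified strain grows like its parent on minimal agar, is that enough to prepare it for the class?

Most people would confirm the integration and plate the tagged strain beside its parent, and here that is exactly right.

A single-tag result becomes misleading when it is used to approve a combination. In one yeast background at least, C-terminal tags on Arg2 and Arg5,6 each permit normal plate growth, but together leave cells dependent on arginine. Deleting SAM5 changes the troublesome pair to Arg7 and Arg5,6. That is why double-tagged strains are compared with untagged and single-tagged relatives, with and without arginine, in each genotype used.

Your strain has one modification, so the strain you test is the very one the students will receive. They also need only colonies and a band, with no conclusion about the rate of arginine synthesis.

Confirm the junctions by PCR and check that the HA band is absent from the parent. Wash both strains and spot matching dilutions on the minimal agar the class will use. If they grow alike, freeze a stock and pour the class plates.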